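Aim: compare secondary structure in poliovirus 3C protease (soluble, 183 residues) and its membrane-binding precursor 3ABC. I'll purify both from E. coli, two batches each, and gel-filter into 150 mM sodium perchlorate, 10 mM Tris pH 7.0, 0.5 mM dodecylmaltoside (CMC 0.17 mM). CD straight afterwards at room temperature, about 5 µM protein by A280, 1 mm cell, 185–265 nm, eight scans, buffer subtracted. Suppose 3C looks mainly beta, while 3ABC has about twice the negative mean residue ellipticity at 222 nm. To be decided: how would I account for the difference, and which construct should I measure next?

Let's first ask whether the buffer could create the contrast. Detergent might bind and partly unfold 3C, but dodecylmaltoside is mild and nonionic, and we have only about 0.33 mM in micelles, roughly 3 µM of micelles. It is unlikely to disrupt a compact soluble protease. Both proteins see the same buffer, and the mainly beta spectrum is what we expect from 3C's chymotrypsin-like fold. We can reasonably dismiss this, with a detergent-free 3C scan as an easy confirmation.

Next comes normalisation, since any concentration error passes straight into mean residue ellipticity. At 5 µM our A280 is low, and both proteins can carry nucleic acid. Still, we'd need a twofold relative error, which is unlikely with clean gel-filtered batches, their own extinction coefficients and a sensible A260/A280. A scaling error also wouldn't change spectral shape, whereas added helix should strengthen the 208 and 222 nm features and the positive band near 192 nm.

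Now let's see whether the extra sequence is enough. 3A and 3B add 87 and 22 residues, giving 292. If we take a rough illustrative value of −4,000 deg cm² dmol⁻¹ for 3C and −8,000 for 3ABC, the extra 109 residues must average (292 × −8,000 + 183 × 4,000)/109, or about −15,000. That corresponds to roughly 40–45% helix, which is reasonable for 3A's helical N-terminal region and its membrane-binding segment in detergent, even with a disordered 3B.

So we'd attribute the difference mainly to helix contributed by 3A, with no need to propose that 3C refolds. We should measure 3AB next, in the same buffer, and compare the whole 3ABC spectrum with (183 × 3C + 109 × 3AB)/292, confirming on a gel that 3ABC has stayed intact. A match would support additive secondary structure. A clear excess in 3ABC would suggest that the parts influence each other's folding, although CD wouldn't tell us which part changed.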